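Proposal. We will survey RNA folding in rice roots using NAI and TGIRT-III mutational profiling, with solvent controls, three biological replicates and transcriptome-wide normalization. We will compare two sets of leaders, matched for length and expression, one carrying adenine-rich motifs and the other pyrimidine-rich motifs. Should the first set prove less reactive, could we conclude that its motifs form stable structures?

Review. The groups are defined by their chemical makeup, which may also govern how well the assay sees them. When the sorting criterion affects detection, a difference can arise with no biology behind it, and replication will faithfully reproduce it.

Here the sorting enriches one group for adenine. If that base is underreported, these leaders will look protected even when open, and the project could pursue structures that do not exist.

There is reason to suspect this. In Arabidopsis, NAI read by TGIRT-III can raise mutation rates less at adenine than at any other base, contrary to experience with other SHAPE methods. Inefficient reading of the adducts is a possible explanation. Whether rice behaves likewise needs checking, and low reactivity alone would not support your conclusion.

Please add two analyses. First, at exposed, unpaired positions in rice ribosomal RNA, compare each base's treated-minus-control rate before normalization. An adenine deficit there would implicate the method. Second, repeat the leader comparison with adenines removed from both sets. Argue for structure only if the remaining bases support it, and describe motifs with too few remaining positions as unresolved.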